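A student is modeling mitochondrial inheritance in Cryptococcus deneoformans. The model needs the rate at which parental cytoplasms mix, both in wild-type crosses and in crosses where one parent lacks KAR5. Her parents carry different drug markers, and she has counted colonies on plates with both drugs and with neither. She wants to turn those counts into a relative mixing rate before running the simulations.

Start from what produces a colony. Let p be the frequency of pairing, f the probability that a pair fuses, and g the probability that the product grows under selection. Double-resistant colonies divided by total colonies, corrected for dilution, are proportional to pfg. Dividing mutant by wild type gives

R = P × F × G,

where each capital on the right is the corresponding ratio. Cytoplasmic mixing depends only on P × F. Substituting R therefore assumes G = 1.

That assumption fails here. A dikaryon holds both markers, but this species often fuses its nuclei early, and losing KAR5 on either side leaves roughly a quarter to a third of normal recovery despite normal cell fusion. Using R would understate mixing three- to fourfold.

She should label one parent fluorescently, score about 100 tube-connected pairs after 24 hours, and calculate F as the mutant fraction sharing signal over the wild-type fraction. If pairing is equally frequent, F is her model input and G ≈ R/F. This G is indirect, and following individual products would test it.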